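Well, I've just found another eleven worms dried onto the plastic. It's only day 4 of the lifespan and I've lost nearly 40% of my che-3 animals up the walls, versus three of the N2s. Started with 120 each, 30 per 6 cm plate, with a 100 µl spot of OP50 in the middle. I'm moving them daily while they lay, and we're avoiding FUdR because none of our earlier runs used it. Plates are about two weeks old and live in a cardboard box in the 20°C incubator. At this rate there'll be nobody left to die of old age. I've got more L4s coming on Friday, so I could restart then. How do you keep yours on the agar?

I'd restart on Friday with a palmitic acid barrier and a much larger lawn. Because che-3 animals sense food and their surroundings poorly, a small central spot may do little to hold them, and drying plates probably add to the losses.

Dissolve palmitic acid at 10 mg/ml in ethanol and run about 50 to 100 µl around the edge of the agar, keeping it off the food. Let the ethanol evaporate completely, leaving an unbroken white ring that worms are reluctant to cross. Spread about 200 µl of OP50 over the central two thirds of the plate, leaving a bare margin, since bacteria touching the wall lead worms onto the plastic. Treat the N2 plates identically.

Two weeks in cardboard in an incubator dries agar considerably, so pour fresh plates now. Store spares sealed at 4°C, seed a day or two before use, and bring them to 20°C before transferring. Keep the experiment in a loosely lidded plastic box with a damp towel, away from the fan. Set worms down gently in the lawn, and once laying ends, transfer only as needed, because handling sets them roaming. None of this requires FUdR.

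You can try the rings on your remaining che-3 animals before Friday, with a plate or two left unringed for comparison. If they still escape, move both strains to 10 cm plates with proportionally larger lawns, so they meet the edge less often.

I'd also start about 200 che-3 animals, which leaves 100 deaths even if you lose half. Escapes usually ease as the worms age and slow down. Check the walls an hour or so after each transfer, when stragglers may still be rescued with a drop of M9. Censor dried animals on the day you find them and report the numbers by strain. Treat the current run as a pilot, since such uneven losses could leave you with an unrepresentative set of survivors.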